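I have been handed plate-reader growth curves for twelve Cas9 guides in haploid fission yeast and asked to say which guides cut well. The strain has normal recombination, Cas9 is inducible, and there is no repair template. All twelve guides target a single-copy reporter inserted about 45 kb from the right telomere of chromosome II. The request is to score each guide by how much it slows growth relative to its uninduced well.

First I need to know whether a cut there costs any growth. If nothing distal is essential, the cell can discard the tip, degrade even 20 kb inward to a repeat, and recombine with another end. Nearly every cell could heal, losing the target, so good guides would look inactive. I will check the map for essential genes and shared repeats, then compare growth with early cutting by qPCR. If cut cultures grow normally, I will move the reporter inside, between essential genes, or score loss of a distal marker.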